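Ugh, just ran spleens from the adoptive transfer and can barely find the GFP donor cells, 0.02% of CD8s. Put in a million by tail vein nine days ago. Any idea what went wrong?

My first suspect is rejection, assuming these were naive cells going into unirradiated hosts. With typical engraftment of around 10%, a million CD8s should give roughly 0.5 to 1% of host CD8s. Nine days is enough for a response against GFP, particularly in BALB/c, or against minor antigens if the donor line isn't fully backcrossed. If you transferred a million whole splenocytes, though, only about a tenth were CD8s, and you're not far below expectation.

Next is poor delivery, from missed veins or unhealthy cells. Look at the individual mice, since bad injections usually give scattered results, while uniformly low numbers suggest rejection or a bad prep. Warm the mice, check that the injection runs without resistance or a bleb, and use filtered cells that are over 90% viable. Cells activated in culture can also crash once they lose IL-2.

You could also be missing cells that are there. GFP leaks out during fixation and permeabilisation, especially with Foxp3 buffers, so run any leftover spleen unfixed beside fresh donor cells. Check that your scatter gate includes blasts, too.

The quickest way to separate these is a small repeat, harvesting two or three mice at day 1 and the rest at day 9, with an aliquot of the input run through the same stain. Dim input means detection, low numbers at day 1 mean delivery or viability, and a good take followed by loss means rejection or poor survival. Mixing in equal numbers of congenically marked, GFP-negative cells shows whether the loss is specific to your GFP donors. Collect at least 100,000 CD8 events and include an untransferred mouse, because 0.02% could be autofluorescence.

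If it is rejection, switch to CD45.1 or Thy1.1 donors on a matched background, or use GFP-tolerant hosts.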